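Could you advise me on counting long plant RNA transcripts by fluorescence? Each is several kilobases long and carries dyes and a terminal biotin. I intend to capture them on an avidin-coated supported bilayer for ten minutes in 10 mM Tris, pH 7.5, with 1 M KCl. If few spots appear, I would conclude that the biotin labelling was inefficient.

Test the buffer before blaming the labelling. Biotinylated actin filaments cover avidin-coated bilayers within minutes at pH 7.5 and 50 mM KCl, yet scarcely bind at 1 M. Should your RNA share that behaviour, well-labelled transcripts would go uncounted.

Load for ten minutes at both concentrations, each with a control blocked with free biotin after coating. Rinse in the matching buffer and count. Keep 1 M if it gives plentiful spots and an empty control. If only 50 mM does, capture there and recount after any salt change. If spots disappear or controls fill, try neutravidin.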